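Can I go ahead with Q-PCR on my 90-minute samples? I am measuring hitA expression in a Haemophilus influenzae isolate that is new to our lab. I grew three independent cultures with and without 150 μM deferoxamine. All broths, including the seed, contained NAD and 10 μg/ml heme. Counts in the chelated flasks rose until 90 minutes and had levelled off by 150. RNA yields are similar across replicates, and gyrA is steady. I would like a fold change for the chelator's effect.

Best answer: Yes, go ahead. RNA collected at peak counts becomes suspect when H. influenzae is starved of heme and later loses viability, even modestly, probably because its reserves ran short before the plates showed it. Your cells had 10 μg/ml heme from seed to harvest, so that cause is absent and the seed culture needs no adjustment.

Run your usual controls and subtract the gyrA Ct from the hitA Ct for each sample. Subtract the untreated ΔCt from the chelated ΔCt, then report 2^(−ΔΔCt) with the spread across your three cultures.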